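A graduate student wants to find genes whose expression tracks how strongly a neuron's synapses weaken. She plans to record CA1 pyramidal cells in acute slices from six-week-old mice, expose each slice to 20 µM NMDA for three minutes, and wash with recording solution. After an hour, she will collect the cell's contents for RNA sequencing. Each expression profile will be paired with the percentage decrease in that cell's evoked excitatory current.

**1. How does a neuron come to be in this dataset?**

Each data point comes from a cell that depolarized in NMDA, recovered, and stayed recordable for an hour. With washing alone, some cells never recover. The likely reason is that NMDA lingers in the slice while depolarization keeps its receptors free of magnesium block. Her gene list could then describe only resistant neurons, and deeper sequencing would not restore the missing cells.

**2. How should she produce the recordings?**

She should cut off receptor activation with an immediate chase of the antagonist APV. Her carbogenated recording solution should contain, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate, flowing at 3 mL/min at 32°C. In this solution she records a baseline, applies 20 µM NMDA for three minutes, and changes directly to 100 µM APV for five minutes. Drug-free solution then runs until collection. The APV needs its own primed line, timed to reach the slice as NMDA delivery finishes.

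Control cells should get the APV step alone and be harvested equally late, since prolonged recording can itself raise spike threshold and slow the upstroke. A further group with APV throughout induction should show no induced depression.

**3. What should she verify before paying for sequencing?**

Firing should subside after about four minutes, and resting potential should return close to baseline and remain there. APV alone should leave it unchanged. Currents should end roughly 30% smaller, with little decline in controls. Reduced firing during long current steps can persist in recovered cells, and NMDA receptor responses are masked until APV clears.

She should also count cells that fail to repolarize in each pilot group, because neither the frequency of loss nor the individual benefits of APV, ascorbate and magnesium are established. Persistent losses call for timing the antagonist's actual arrival. Absent depression calls for checking whether it came early or carried over.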